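When does a brighter signal mislead? Gut organoids that glow more with calcein seem to be pumping out less dye. But in organoids from microbially colonised animals, the enzymes that make the dye fluorescent may simply be more plentiful.

Likewise, Raman intensity reports how liquid crystal molecules turn in an electric field, but the field also distorts the microscope's focus, exaggerating differences between depths. The mechanisms are unrelated, yet each treatment can alter how signal is generated.

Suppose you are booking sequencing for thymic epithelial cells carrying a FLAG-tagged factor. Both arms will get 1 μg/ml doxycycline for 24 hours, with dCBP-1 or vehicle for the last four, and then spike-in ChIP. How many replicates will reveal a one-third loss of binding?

Here too the treatment can reach the signal's source, and repetition would only reproduce that bias. Transgene output stands where dye activation and focus stood. Even brief CBP/p300 degradation can increase it, on evidence from one line. Half as much protein again could cancel your one-third loss, suggesting that the cofactor is dispensable, whatever the spike-in says. Raman users divide by a reference band, but dividing by abundance is unreliable, since binding can saturate or be cooperative. Before booking:

1. Immunoblot nuclear FLAG protein quantitatively in both arms, on the intended schedule.
2. If levels differ, titrate doxycycline in the degrader arm to match vehicle.
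3. Pilot ChIP-qPCR at those doses, at sites rich in CBP/p300 before induction, and choose the replicate number from its scatter.
4. Reserve cells from every replicate to confirm equal abundance and cofactor depletion.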